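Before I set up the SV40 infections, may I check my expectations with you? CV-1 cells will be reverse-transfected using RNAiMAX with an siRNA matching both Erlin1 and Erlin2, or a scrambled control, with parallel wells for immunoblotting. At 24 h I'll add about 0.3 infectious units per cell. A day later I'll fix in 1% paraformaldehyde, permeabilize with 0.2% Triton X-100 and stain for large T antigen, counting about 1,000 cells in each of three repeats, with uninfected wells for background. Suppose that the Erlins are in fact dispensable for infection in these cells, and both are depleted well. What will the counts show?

The expected baseline follows from the dose. At 0.3 infectious units per cell, Poisson statistics give about 26% of cells receiving at least one unit. The observed fraction may be somewhat lower, because not every infected cell has detectable T antigen at 24 h and cells may multiply between plating and infection. This is far from saturation, and a day is too short for appreciable secondary spread. CV-1 cells have no endogenous T antigen, and the fixation and permeabilization suit this nuclear protein.

The main risk is that the siRNA also represses unintended transcripts, which neither the scrambled control nor the Erlin blot would reveal. To change the answer, it would have to suppress something that limits SV40 entry or early expression, or appreciably impair cell health, within roughly 48 h. Seed-mediated effects are common but mostly modest, and nothing here suggests that this sequence hits such a factor. An unexpected decrease would call for a second siRNA or a rescue, but the possibility is no reason to predict one.

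Transfection lipid could also alter uptake of a virus that enters through membrane glycolipids. Both arms receive the same RNAiMAX treatment, however, so this could shift the baseline without separating them.

If the Erlins are dispensable, the knockdown and scrambled wells should therefore show essentially the same fraction of T antigen-positive nuclei, despite clear depletion on the blot. A rough expectation is 150 to 260 positives per 1,000 cells in each, with almost none in uninfected wells. Counting noise alone will be roughly 11 to 14 cells per count, with some additional variation between repeats. Normalized infection should sit near 100% of control, with no consistent reduction.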